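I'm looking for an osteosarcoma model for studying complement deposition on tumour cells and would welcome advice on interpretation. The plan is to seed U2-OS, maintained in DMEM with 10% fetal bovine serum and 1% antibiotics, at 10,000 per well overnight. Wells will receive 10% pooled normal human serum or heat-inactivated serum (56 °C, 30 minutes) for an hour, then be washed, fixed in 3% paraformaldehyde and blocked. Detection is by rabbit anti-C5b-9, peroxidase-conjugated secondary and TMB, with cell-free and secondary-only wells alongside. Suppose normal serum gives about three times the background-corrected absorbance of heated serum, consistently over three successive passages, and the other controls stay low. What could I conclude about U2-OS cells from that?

C5b-9 forms only when complement activation has run through to C5 cleavage and assembly of the terminal components. Heating serum to 56 °C disables the cascade, notably C2 and factor B, while leaving most other proteins in place. Your heated wells therefore estimate the signal from serum protein sticking without active complement. The cell-free wells account for activation on plastic, and the secondary-only wells cover nonspecific conjugate binding and endogenous peroxidase.

The assay reports deposits on anything attached to the monolayer, so I did wonder about mycoplasma, which can activate complement and survives the usual culture antibiotics. To explain your result, though, the culture would have to be infected heavily enough to supply most of the signal, on cells that otherwise attracted little complement. Nothing you describe suggests infection, and human tumour cells can acquire C5b-9 from human serum without it. The routine mycoplasma check that any line should have is enough here, and I wouldn't alter the design or the interpretation for it.

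A consistent threefold difference with low controls would let you conclude that U2-OS cells, under these culture conditions, activate complement in normal human serum through to the terminal pathway and accumulate C5b-9. Whatever regulators they carry, such as CD46, CD55 and CD59, do not fully prevent deposition in 10% serum over an hour. Agreement across three passages shows that this is reproducible in your stock.

The ratio is a relative measure of staining, so it doesn't translate directly into complexes per cell. Nor does it imply killing, since nucleated cells often tolerate C5b-9, or identify the initiating pathway, which you could examine next by comparing Mg-EGTA with EDTA. For your purpose, U2-OS would be a suitable model of complement deposition on osteosarcoma cells.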